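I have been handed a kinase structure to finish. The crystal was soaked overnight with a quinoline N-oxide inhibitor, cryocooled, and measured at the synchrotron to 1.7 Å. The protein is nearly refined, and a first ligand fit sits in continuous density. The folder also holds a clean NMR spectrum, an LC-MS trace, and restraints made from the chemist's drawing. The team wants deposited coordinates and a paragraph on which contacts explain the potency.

What do I actually know about this ligand? The spectra describe what went into the drop. In a quinoline N-oxide, oxygen can migrate from nitrogen to carbon, apparently during collection, most likely giving the 2-quinolone. Only one heavy atom moves, by about 2.6 Å, so the wrong isomer could fit well while restraints keep it tidy. The evidence is thin and gives no frequency, so my own map has to decide.

My main job is to locate that oxygen without assuming the answer. Since the ligand is built, I will remove it and the site waters and calculate a simulated-annealing omit map. I will orient the ring from its fused shape and substituents, exclude a flipped pose, and see which atom carries the oxygen density.

Next I will read the difference map from the N-oxide refinement. A negative peak on oxygen alone suggests loss, but I must look further. A positive peak 1.2–1.4 Å from a neighboring carbon alongside it suggests migration.

If that looks plausible, I will make separate restraints for each isomer, with N–O near 1.30 Å and lactam C=O near 1.24 Å, and refine them identically. I will compare local peaks, oxygen B-factors against the ring, and hydrogen-bond partners, remembering that the lactam nitrogen is a donor. R-free is too insensitive to choose. A mixture needs density at both sites.

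For the cause, I can compare early and late frames if completeness allows. Growth with dose implicates X-rays, while no change settles nothing. Chromatography of unexposed crystals could help, but intact mass cannot distinguish isomers.

I will deposit the supported species under its own chemical definition and report both what was added and what was modeled. A migrated oxygen's contacts stay out of my potency paragraph. If the oxygen is on nitrogen, the N-oxide stays. If I cannot tell, I will model the supplied compound and say so.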